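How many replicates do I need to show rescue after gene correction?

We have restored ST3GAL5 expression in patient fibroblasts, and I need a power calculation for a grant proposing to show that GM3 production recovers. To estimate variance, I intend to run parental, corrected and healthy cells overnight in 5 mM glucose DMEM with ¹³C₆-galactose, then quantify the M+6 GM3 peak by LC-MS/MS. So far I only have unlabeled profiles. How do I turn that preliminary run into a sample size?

Change the preliminary run first, or your variance estimate may mostly describe noise near the detection limit.

**Raise glucose to 25 mM.** Five millimolar sounds like a sensible balance between feeding cells and diluting tracer. However, low-glucose DMEM, like glucose-free DMEM, reportedly yields far less labeling. Fibroblasts draw on glucose for fuel, ceramide and sialic acid, so lost synthesis may outweigh improved enrichment, although that mechanism has not been tested.

**Count M+12 as well.** Label passes from UDP-galactose into UDP-glucose, and even with abundant glucose, most labeled GM3 carries two heavy hexoses. Your planned peak would capture less than about a third of it.

Then work in this order:

1. Put about 100,000 cells in each well of 12-well plates, including several healthy lines to define normal variation.
2. The next day, switch directly to fresh high-glucose growth medium with 2.5 mM labeled galactose.
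3. Sample several times across 7–38 hours, adding internal standards and extracting 30–50 µg of protein each time.
4. Set singly charged precursors at native m/z plus 6.02 per labeled hexose, allowing one for hexosylceramide, up to two for LacCer and GM3, and up to three for Gb3.
5. Check that incorporation grows with time and that healthy cells show mainly M+12 in labeled GM3. Use GM3 M+6 plus M+12 per milligram of protein as your rescue endpoint. Summed labeled LacCer, GM3 and Gb3 will indicate upstream supply.
6. Repeat on independent days and estimate the standard deviation, s, at one matched time. For a difference d, 80% power and two-sided 5% significance, start with n ≈ 16s²/d² per group, refining small values with a t-based calculation.

In the grant, call the endpoint relative incorporation. The glucose recommendation has only qualitative backing, so if you need physiological conditions, first try 0, 5 and 25 mM for 24 hours at one tracer concentration. Look at labeled amount and fraction, which can disagree, and avoid prediluting the low-glucose extracts.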